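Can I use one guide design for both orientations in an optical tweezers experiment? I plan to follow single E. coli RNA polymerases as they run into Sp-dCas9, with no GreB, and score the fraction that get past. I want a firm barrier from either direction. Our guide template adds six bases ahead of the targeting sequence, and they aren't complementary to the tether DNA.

Redesign the 5′ end first. An unpaired six-base overhang can let extra polymerases through from the PAM-distal side, although PAM-proximal blocking stays almost complete. Deleting it helps, but expect roughly four in ten still to pass from the distal side. To get near one in ten, delete it and put the reverse complement of the guide's first six or seven bases in its place. That inverted repeat probably grips the displaced DNA strand. These figures come from one target, so make the repeat guide and measure it against a plain one on your tether.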